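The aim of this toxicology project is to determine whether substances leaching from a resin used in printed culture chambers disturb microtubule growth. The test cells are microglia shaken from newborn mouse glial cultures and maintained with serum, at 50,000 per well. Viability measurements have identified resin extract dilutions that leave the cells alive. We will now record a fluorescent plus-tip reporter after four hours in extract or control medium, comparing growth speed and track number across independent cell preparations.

Imaging will take place two days after transduction with single-stranded AAV-DJ, carrying an eGFP-fused plus-tip-binding peptide under CBh. This routinely sold capsid works promptly in serum-cultured neonatal mouse microglia. Planning around general microglial resistance would add mRNA optimization or a specialized capsid unnecessarily, and a five-to-seven-day incubation would overrun the intended four-day culture window.

Cells will be seeded on glass coated with collagen IV, in DMEM supplemented with 10% FBS and 10 ng/mL CSF-1. The following day, they will receive 5 × 10^4 genomes each. Multiplying cell count by this dose and dividing by titer gives 5 µL per well for a stock at 5 × 10^11 genomes/mL.

Because the supporting evidence is from a single laboratory and findings elsewhere are inconsistent, each lot will be qualified beforehand. We will bracket the dose threefold in both directions, count fluorescent cells, and adopt the lowest dose producing separate comets that can be followed in five-minute recordings. Low, homogeneous fluorescence is expected and will not justify an increase. Failed qualification will prompt evaluation of mRNA or specialized capsids.

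Vector-only and untreated wells will be compared by qPCR for Nos2, Ptgs2 and Il1b, with LPS as the positive control. We anticipate no detectable induction by the vector, while recognizing that interferon or other subtle responses could go unseen. Separate transduced wells will receive 5 µg/mL LPS to verify responsiveness. Growth should turn more outward in roughly an hour, and tracks should be most numerous at around four hours.

Extract or control medium will be applied four hours before recording. Movies will be coded and analyzed with identical tracking settings. Per-cell speed and track counts will be averaged within each preparation and condition, and paired differences will be reported with confidence intervals, treating the preparation as the replicate. Conclusions will be restricted to this culture system.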